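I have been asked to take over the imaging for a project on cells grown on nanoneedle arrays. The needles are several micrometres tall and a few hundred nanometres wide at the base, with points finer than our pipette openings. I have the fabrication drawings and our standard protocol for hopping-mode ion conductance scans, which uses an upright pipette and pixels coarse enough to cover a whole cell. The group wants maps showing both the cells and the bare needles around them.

My first instinct is to estimate how much the pipette will fatten each needle. But that assumes the needle gets detected. A height is logged only when the current drops to the setpoint, and a wall running alongside the pipette barely changes the current. I could lose the entire needle and record the floor.

So I will start with the drawings and calculate the wall angle from vertical, arctan[(base width − tip width)/(2H)], with H as the height. If that gives a few degrees, and these fine points are well below the pixel spacing, I should expect almost nothing from bare needles. Covered ones may still show, probably because the membrane widens them, which could fool me into thinking that needles survive only under cells. Shrinking the pixels would help me hit the points but would do nothing for the walls.

What I really need is to aim more squarely at those walls. I will lean the pipette and its hopping direction to about θ = 33° above the chip. That may also leave room for a water-immersion objective to find cells on the opaque surface.

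My hops must then exceed H/sin θ for isolated needles. Each needle will cast a shadow H/tan θ long, so I will turn the sample to reach the other side. The raw images will look stepped. Before measuring, I will correct their slope and rotate them into the substrate frame, taking height as w sin θ + u cos θ, with w back along the pipette and u perpendicular and upward.

I will check shape and spacing by electron microscopy and measure noise on a grid at the same tilt. The evidence here is thin, with no known threshold angle and sideways contact still possible. I should therefore try my aperture, setpoint and pixel size on a known array first and look for damage afterward.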